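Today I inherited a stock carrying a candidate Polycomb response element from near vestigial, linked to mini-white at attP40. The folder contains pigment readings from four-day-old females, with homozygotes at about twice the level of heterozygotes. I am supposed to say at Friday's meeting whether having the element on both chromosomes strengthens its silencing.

The usual reading is that doubling means no pairing-sensitive silencing, but that assumes the reporter alone doubles. At some landing sites, bare mini-white rises much further. I therefore need fragment-free flies at attP40, assayed alongside mine at the same age and sex. I'll divide my line's heterozygote/homozygote pigment ratio by theirs and look for a score clearly above 1. Should the control rise sixfold, my doubling would score 3. Should it merely double, I'd get 1. Without that measurement, Friday's answer has to be "undetermined."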